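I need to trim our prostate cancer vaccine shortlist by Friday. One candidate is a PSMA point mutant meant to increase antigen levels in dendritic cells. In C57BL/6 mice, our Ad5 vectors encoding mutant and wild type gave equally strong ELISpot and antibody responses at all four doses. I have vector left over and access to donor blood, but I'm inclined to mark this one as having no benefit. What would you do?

Retest the pair in a less potent format before striking the mutant off. Use an intramuscular prime and boost of lipid nanoparticle mRNA in roughly ten mice per arm. Begin around 1.5 µg, checking that wild type gives a measurable response distinctly lower than with Ad5. Read everything against unmodified PSMA.

Your four doses may all share one blind spot. Even at the lowest, each transduced cell could be making enough antigen to cover for an inferior design. The evidence for this is limited, and the retest is how you check it for PSMA.

Use that donor blood too, because mouse dendritic cells can miss an effect present in human ones. Prepare monocyte-derived dendritic cells from about six donors and split each preparation between the vectors. At 48 hours, measure surface PSMA and viability. Add autologous T cell expansion if you can.

On Friday, list the mutant as unresolved. Keep it if either comparison shows a repeatable advantage, provided it folds correctly and remains no worse in Ad5. Remove it if both confidence intervals rule out a useful gain.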